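A mouse sleeps less after ivermectin silences some of its neurons, so those neurons must promote sleep. That reading is too quick. High doses increase wakefulness even in mice lacking the engineered channel that does the silencing. A vehicle control cannot tell a drug's intended action from another action on the same outcome.

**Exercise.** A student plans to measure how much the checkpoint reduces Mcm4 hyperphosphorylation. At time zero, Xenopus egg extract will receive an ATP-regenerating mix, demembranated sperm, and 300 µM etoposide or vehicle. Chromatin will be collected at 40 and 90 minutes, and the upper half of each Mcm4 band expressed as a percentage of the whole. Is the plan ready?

**Solution.** This design also rests on drug versus vehicle, and the drug has an opportunity to do two things. Checkpoint activation corresponds to neuronal silencing, and interference with nuclear assembly to ivermectin's own effect on sleep. Both can favour lower phosphorylation, so the student risks overestimating the checkpoint's share. The mouse experiment needs a lower dose, whereas this one needs a delay, because the vulnerable stage passes.

Etoposide can trap topoisomerase II on sperm chromatin as it decondenses. The nuclei remain small and carry less Cdc7, even with the checkpoint inhibited. Since this kinase normally outpaces checkpoint-driven dephosphorylation, the loss of the Mcm4 shift probably depends on both actions.

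The student should incubate sperm in extract at 23 °C, confirm nuclear formation, add etoposide at about 30 minutes and verify checkpoint activation separately. Because the side effect isn't found consistently across labs, a pilot should compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine. It should score nuclear size, Cdc7 and Mcm4 individually, since rescue of Mcm4 can conceal a continuing lack of Cdc7.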